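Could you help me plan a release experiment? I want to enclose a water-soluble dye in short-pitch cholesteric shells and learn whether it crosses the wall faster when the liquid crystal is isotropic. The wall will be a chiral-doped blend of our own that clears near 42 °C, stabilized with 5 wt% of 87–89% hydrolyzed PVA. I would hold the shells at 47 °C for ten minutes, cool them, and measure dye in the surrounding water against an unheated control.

Your reading only measures permeation if the walls survive cooling. In that PVA solution, shells of 6OCB-1-ene/RM257/S5011 mixtures tolerate heating but burst within seconds of returning from isotropic to cholesteric. If yours do likewise, spilled dye would look like fast transport.

At least 98% hydrolyzed PVA keeps those shells whole when the mixture includes 6 wt% HDDA, leaving an irregular texture after cooling. For your blend, survival in either grade is an open question, so begin with a small dye-free batch.

Count the shells, make them fully isotropic at 47 °C, cool at your intended rate, and recount. An unchanged count lets you keep your PVA. If your blend shares the problem, expect whole shells while hot and losses just as order returns. In that case, repeat with 98+% PVA of the same molar mass, dissolved hot at 5 wt% for both aqueous phases, and vary concentration and ramp only if that also fails. Then make both the heated dye sample and its control with the grade that preserves the count.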